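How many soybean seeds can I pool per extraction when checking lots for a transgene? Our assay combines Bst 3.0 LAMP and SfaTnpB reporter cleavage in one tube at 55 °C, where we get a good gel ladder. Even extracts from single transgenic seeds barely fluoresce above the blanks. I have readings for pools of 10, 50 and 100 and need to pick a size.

Reset the temperature before sizing pools, because heat is probably costing you sensitivity. SfaTnpB can fail in the combined reaction at temperatures it tolerates alone. It also cleaves reporters repeatedly, so amplification too slight for a ladder is enough.

Compare fluorescence over blanks every 2 °C from 42 to 54 °C, reducing primers and polymerase if they inhibit cleavage. Around 46–48 °C is likely, but that estimate has narrow support, so verify it with template dilutions. Then remeasure your pools and take the largest that consistently reveals one transgenic seed while negatives stay dark.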